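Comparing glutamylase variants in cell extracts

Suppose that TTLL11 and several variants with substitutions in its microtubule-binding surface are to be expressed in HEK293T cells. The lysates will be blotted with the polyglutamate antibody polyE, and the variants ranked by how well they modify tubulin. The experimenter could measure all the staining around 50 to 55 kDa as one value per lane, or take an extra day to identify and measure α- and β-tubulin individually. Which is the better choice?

These variants are altered in microtubule binding, and with such mutants the staining in the tubulin region need not follow tubulin modification. In HEK293T cells expressing TTLL11, polyE detects an unidentified band between α- and β-tubulin. The binding mutants I594W and R601E retain this band even though they glutamylate tubulin poorly. It is probably a separate protein whose modification does not require normal microtubule binding. A single measurement across the region includes it, and could give a defective enzyme a respectable rank. Assigning bands by their order is also unsafe, since the first one below α may be mistaken for β.

The extra day is therefore well spent. Include empty vector, wild type, inactive E441G and I594W, with the enzymes expressed at similar levels. Separate the subunits on a 10% gel with low bis-acrylamide content at pH 9, and locate each with its own antibody. Confirm that the polyE signal at both positions fades with I594W. Then measure the three bands individually, and rank the variants on normalised α and β signal alone.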